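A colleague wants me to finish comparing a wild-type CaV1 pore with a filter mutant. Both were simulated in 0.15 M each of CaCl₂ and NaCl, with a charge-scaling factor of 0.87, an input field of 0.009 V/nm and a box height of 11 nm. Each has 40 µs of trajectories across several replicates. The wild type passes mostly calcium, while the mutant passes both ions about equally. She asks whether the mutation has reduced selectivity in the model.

A ratio near one makes me check the driving voltage. Around 200 mV, a simulated calcium pore can lose its preference without any mutation, and comparing runs at different voltages can create an apparent mutation effect.

Here the effective voltage is 0.87 × 0.009 V/nm × 11 nm, or about 86 mV, for both systems. That is matched and within the range suitable for measuring selectivity. The wild type also keeps its preference under these very conditions. I can use the existing trajectories as they are.

I will count complete crossings after equilibration, check that the replicates agree, and divide calcium crossings by sodium crossings for each construct. The concentrations are equal, so they need no adjustment. For uncertainty, I will take an exact binomial interval on the calcium share p and convert its limits with p/(1 − p). The wild-type interval will probably be wide because sodium events are rare.

If the difference clearly exceeds that uncertainty, I will tell her that the mutation reduces selectivity in this modelled open state at 86 mV.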